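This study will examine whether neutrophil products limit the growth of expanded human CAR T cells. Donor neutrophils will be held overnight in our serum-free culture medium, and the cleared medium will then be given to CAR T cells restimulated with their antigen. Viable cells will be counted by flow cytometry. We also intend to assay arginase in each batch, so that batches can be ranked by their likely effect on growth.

Batches will be ranked by measured growth, with increases and decreases both allowed. Enzyme activity can point the wrong way. For fresh, bead-activated T cells in 150 µM arginine and dialyzed serum, 24-hour neutrophil supernatant enhances proliferation while containing substantial arginase, and suppression follows at 48 to 72 hours as arginine runs down. Whether CAR T cells in serum-free medium behave similarly has to be tested.

We will first establish our medium's arginine concentration, since about 1 mM can prevent suppression. Neutrophils at 2.5 million/ml will condition it for our overnight interval, for 30 minutes, and for 24, 48 and 72 hours. Each culture will be set up with and without 1 mM nor-NOHA to block arginase throughout. Matching cell-free media will provide baselines and show any effect of the carried-over drug.

Growth above the inhibitor-only baseline will count as stimulation. Suppression will be attributed to arginine loss if 500 to 1,000 µM arginine or 100 µM INCB001158, present throughout conditioning, prevents it. We will call an overnight batch inhibitory only if it lowers CAR T cell counts below its cell-free control.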